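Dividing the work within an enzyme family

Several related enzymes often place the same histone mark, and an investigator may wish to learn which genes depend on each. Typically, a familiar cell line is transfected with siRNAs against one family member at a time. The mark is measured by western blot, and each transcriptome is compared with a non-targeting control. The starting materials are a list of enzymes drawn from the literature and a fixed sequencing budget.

Sharing the budget equally assumes that every enzyme is present, but cancer lines can lack widespread regulators. NSD1 mRNA in HepG2, for instance, reaches only about 1% of TBP or less, notwithstanding reported knockout phenotypes. Targeting an absent enzyme leaves the mark unchanged, which resembles redundancy, and produces off-target changes, which resemble regulation.

Establish baseline expression first. In control RNA-seq, preferably two independent datasets, divide each target's value by the protein-coding total and multiply by 1,000,000. Use TBP as a benchmark for modest expression, and question values below roughly 1 part per million. Then examine the working stock by RT-qPCR and western blot, including a known expressing line and a control without reverse transcriptase. Inspect raw Ct values. Scarce RNA does not exclude protein, and a band of the correct size that is lost on knockdown justifies retaining the target.

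Transfer libraries from undetectable targets to independent siRNAs or a double knockdown at constant total siRNA. Sequence only after confirming depletion from a measurable baseline, and study the missing enzyme in cells that express it.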